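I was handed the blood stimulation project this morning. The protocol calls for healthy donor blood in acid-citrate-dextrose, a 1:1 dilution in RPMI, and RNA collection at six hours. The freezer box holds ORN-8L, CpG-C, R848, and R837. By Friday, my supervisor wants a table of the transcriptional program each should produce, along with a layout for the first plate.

My instinct is to write "interferon" beside CpG-C, but that expectation comes from isolated mononuclear cells (PBMCs). I need predictions that fit this matrix, so my table needs a chemistry column.

CpG-C and ORN-8L are oligonucleotides. For both I will enter IL-1/NF-κB inflammation, with interferon genes weak or absent. R837 and R848 are small molecules, so they get interferon, plus inflammation for R848. Plasma might change how oligonucleotides behave, but that is unproven.

These entries rest on little evidence, and labs disagree, so my first plate should test them. I will run a dilution series of each oligonucleotide in blood and PBMCs from the same draw. R848 will tell me whether the blood makes interferon, and recombinant IFN-α whether it responds.

I will score inflammation (IL1B, IL6, TNF, NFKBIA) and interferon (IFIT1, ISG15, MX1, RSAD2) separately, as the percentage of genes reaching twice the donor's unstimulated level. Interferon confined to PBMCs, with working blood controls, would point to the matrix. I also need an endotoxin test before attributing any inflammation.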